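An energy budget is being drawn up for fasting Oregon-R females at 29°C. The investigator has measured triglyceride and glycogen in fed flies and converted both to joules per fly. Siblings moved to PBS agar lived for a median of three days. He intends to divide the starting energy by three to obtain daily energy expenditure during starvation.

Question 1: Why might this overestimate expenditure?

Answer: It assumes the stores are spent at death. Flies on PBS can die days earlier than their reserves dictate.

Question 2: What should he run instead?

Answer: He should fast flies on 2% agar containing only the standard holidic diet's buffer, salts and trace metals. Survival can approach ten days, bringing late lipid changes into view.

Question 3: Could he simply rescale his result?

Answer: No, the sparse evidence supports no correction factor. He should compare both media, remeasure both fuels near death, and divide energy actually consumed by elapsed time.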